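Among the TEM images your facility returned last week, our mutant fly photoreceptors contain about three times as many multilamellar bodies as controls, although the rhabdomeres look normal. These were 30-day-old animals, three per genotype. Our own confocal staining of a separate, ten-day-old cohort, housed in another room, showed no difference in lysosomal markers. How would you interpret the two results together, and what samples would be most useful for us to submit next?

My best bet is a mild endolysosomal or autophagic defect that builds up with age, although the two experiments can't establish that yet. They don't conflict, since age, housing and method all differed, and lysosomes can fill with undigested membrane without changing much in marker staining. Normal rhabdomeres suggest that any storage problem hasn't yet caused structural degeneration.

The next possibility is that lighting matters, because light drives rhodopsin and membrane turnover, and a brighter room could expose a defect that stays hidden elsewhere. Measure lux at the vials in both rooms. Differences in eye pigment or genetic background could also contribute. With three animals per genotype, first check that every mutant exceeds the controls, counting blind per photoreceptor area and treating each fly as one replicate. Fixation can produce membrane whorls too, so ask whether the genotypes were processed together and whether the mitochondria look well preserved.

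I would next submit mutants and controls at both 10 and 30 days, ideally five flies per group from at least two independent crosses. Match sex and eye colour, keep them in one incubator at 25°C on a 12-hour light, 12-hour dark cycle, and stagger collections so that all are fixed together at the same time of day. Match the brightness that the original TEM cohort had, since dimmer days could hide the defect and brighter ones can damage some mutants' rhabdomeres. Agree on fixation with the facility beforehand, and request cross sections at a consistent depth. If you can afford more, add a 30-day rescue or second allele, followed by both genotypes aged in darkness. Embedded spares keep well and can be sectioned later.

Stain siblings at both ages for Rab7, Atg8a, Ref(2)P and Rh1 alongside your original markers. An excess of bodies only at 30 days would support progressive accumulation, while an excess at 10 days with normal staining would mean confocal is missing it. Suppression in darkness would implicate light-driven turnover. If the difference disappears under matched conditions, revisit the original room's lighting before dismissing it. On a tight budget, repeat the 30-day comparison first.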